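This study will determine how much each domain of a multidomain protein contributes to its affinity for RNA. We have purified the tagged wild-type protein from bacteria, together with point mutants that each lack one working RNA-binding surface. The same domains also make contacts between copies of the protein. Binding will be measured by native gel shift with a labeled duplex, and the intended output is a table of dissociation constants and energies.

We will establish the composition of each complex before comparing affinities. Disabling one domain can weaken binding yet enlarge the complex, apparently through multimerization. Simply fitting a single shifted band could therefore compare a mutant multimer with a wild-type monomer.

1. All variants will be titrated side by side, from subnanomolar to micromolar protein, against trace RNA. Low and high wild-type concentrations will mark its different complexes. A slower band from a mutant of unchanged mass will be flagged as a possible multimer.

2. The deciding measurement will be gel filtration, because gel mobility also reflects charge and shape. Each variant's complex will be sized at three or more protein concentrations spanning its binding transition, and fractions will be immunoblotted to locate protein. A stationary peak will support a defined complex, whereas rising mass will suggest multimerization.

3. RNA will be run alone because a duplex can elute like a heavier protein. Protein will be run alone to test whether assembly needs RNA. Stoichiometries will be treated as approximate, with light scattering used for ambiguous cases.

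4. Preformed complexes will receive increasing unlabeled RNA. Conversion to a faster complex will suggest that extra protein is redistributing. Direct release of probe will be considered compatible with either a 1:1 complex or a stable oligomer.

5. Only where stoichiometries match will we assign a domain ΔΔG = RT ln[Kd(mutant)/Kd(wild type)], with R the gas constant and T the absolute temperature. Elsewhere, we will tabulate apparent Kd values with sizes and cross-check using isolated domains or deletions verified as monomeric. We will assume no direction for the bias, since avidity could strengthen apparent binding and protein sequestration could weaken it.

The mechanism of this assembly is unproven, and some proteins show no size change when mutated. Our conclusions will therefore apply to the constructs, preparations and buffer tested.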